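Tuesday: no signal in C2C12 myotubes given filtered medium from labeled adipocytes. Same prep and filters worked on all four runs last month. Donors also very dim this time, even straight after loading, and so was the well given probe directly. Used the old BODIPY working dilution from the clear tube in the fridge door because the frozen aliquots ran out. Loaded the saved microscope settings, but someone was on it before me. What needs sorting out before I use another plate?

The old BODIPY dilution is my main suspect. The directly stained well was dim too, which points to the probe or imaging rather than transfer or filters. Dilute dye in a clear tube can fade, precipitate or stick to plastic, so I need fresh stock.

First, I'll check the microscope with fluorescent beads or a reliably bright slide. Saved settings may not restore manual filters or the light path, so I'll check those and compare laser power, exposure, objective and display scaling with last month's files.

Then I'll stain spare adipocytes with old and fresh probe side by side, at my usual concentration and time, with an unstained well. If only the fresh probe is bright, it was the tube. If both are dim and the slide is too, the microscope needs attention. If both are dim but the slide is fine, I'll check the dilution arithmetic, loading medium and whether the cells have droplets in brightfield.

The new stock goes into single-use DMSO aliquots at −20 °C in the dark, with working dilutions made on the day. Tuesday's run says nothing about transfer, and from now on I'll confirm that donors are bright before committing any myotubes.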